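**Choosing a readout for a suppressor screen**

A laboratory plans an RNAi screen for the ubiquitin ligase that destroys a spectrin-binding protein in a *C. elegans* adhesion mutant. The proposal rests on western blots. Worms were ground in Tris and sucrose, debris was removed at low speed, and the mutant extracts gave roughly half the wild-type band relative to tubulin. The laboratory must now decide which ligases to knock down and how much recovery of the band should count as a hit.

Before choosing ligases, establish that any protein is missing. Without detergent, even a 1,000 rpm spin can sediment plasma membrane and its bound proteins, in amounts that depend on genotype. Redistribution alone can halve a band, and neither tubulin normalization nor replication removes this bias.

First, measure the total. Boil about 100 adults per strain in 60 µl of SDS-containing lysis and sample buffer, and load about 25 worms' worth uncleared.

Second, homogenize matched animals without detergent, save some input, and spin as before. Resuspend each pellet to its supernatant's volume, boil both in sample buffer, and load equal volumes. Confirm that the pellet and supernatant signals, P and S, add up to roughly the equivalent input. Calculate p = P/(P + S) in independent preparations.

An undiminished total with higher p indicates redistribution, so the screen would be chasing a loss that never happened. If the total is lower, degradation becomes a reasonable hypothesis. Score that screen on uncleared lysates, because a knockdown that merely reduces pelleting would otherwise count as a hit.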